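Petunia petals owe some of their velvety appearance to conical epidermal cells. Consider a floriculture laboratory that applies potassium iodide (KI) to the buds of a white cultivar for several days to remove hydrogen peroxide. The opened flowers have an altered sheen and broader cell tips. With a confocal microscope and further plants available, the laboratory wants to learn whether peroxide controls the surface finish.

A hasty report would show a dimmer peroxide stain and assign the new finish to H2O2 loss, overlooking that superoxide may have changed too. Although H2O2 forms from superoxide, it also appears to restrain its accumulation. In mature Arabidopsis petals, repeated KI raises the superoxide signal. Results across laboratories are mixed, and KI can lower that signal in roots that overproduce reactive oxygen, so the direction in petunia must be measured at the dose and schedule in use.

First, prepare mock, KI and n-propyl gallate groups. The last scavenges superoxide and tests whether its stain responds. The Arabidopsis doses, 1 mM KI daily for five days and 5 mM propyl gallate, are starting points.

Second, divide equally mature petal tissue from each group between two dyes in 50 mM phosphate buffer at pH 7.4. For superoxide, use 40 µM dihydroethidium (DHE) for 30 minutes, exciting at 514 nm and collecting 520–600 nm. For H2O2, use 10 µM CM-H2DCFDA for 30 minutes, wash three times, excite at 488 nm and collect 500–570 nm.

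Third, adjust the DHE gain on KI tissue, since settings suited to mock may clip a rise. Adjust the CM-H2DCFDA gain on mock. Inspect every group before locking the settings, then image the same conical-cell region of the adaxial surface throughout.

Fourth, subtract background and divide treated intensity by mock intensity for each dye. The Arabidopsis pattern is a KI ratio above one for DHE and below one for CM-H2DCFDA. Propyl gallate should dim DHE. These are relative readings from imperfectly specific dyes.

Finally, if both signals move, report a shifted balance in which either change could affect shape. One untested way to separate them is to add just enough propyl gallate to KI to restore mock DHE brightness, then reassess the cells. Excess would confuse matters, because superoxide scavenging itself widens Arabidopsis tips.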